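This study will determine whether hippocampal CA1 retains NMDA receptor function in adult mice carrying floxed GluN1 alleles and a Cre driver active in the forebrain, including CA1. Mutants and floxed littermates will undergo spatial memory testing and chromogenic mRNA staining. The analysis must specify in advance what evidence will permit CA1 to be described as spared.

Staining and behavior will not decide this classification. Both can appear essentially normal while about half of CA1 pyramidal neurons lack detectable spontaneous NMDA currents, a mismatch documented for one adult line and one probe.

The primary outcome will be the fraction of negative cells, a recommended measure not yet verified against independent single-cell evidence of deletion. Several age-matched animals per genotype will be recorded blind at −77 mV in magnesium-free solution with 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288. Cells with clear spontaneous events will be negative if 20 µM NBQX eliminates them, and positive if slow events remain and 50 µM D-AP5 abolishes these.

Receptor loss will require evoked AMPA responses lacking the controls' NMDA component, tested with and without NBQX before D-AP5. Evoked currents will replace spontaneous scoring if many controls are negative.

Confidence intervals will account for clustering by animal. Nearly uniform positivity will be reported with an upper limit on the negative fraction. Many negative mutant cells alongside positive controls will preclude the designation "spared".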